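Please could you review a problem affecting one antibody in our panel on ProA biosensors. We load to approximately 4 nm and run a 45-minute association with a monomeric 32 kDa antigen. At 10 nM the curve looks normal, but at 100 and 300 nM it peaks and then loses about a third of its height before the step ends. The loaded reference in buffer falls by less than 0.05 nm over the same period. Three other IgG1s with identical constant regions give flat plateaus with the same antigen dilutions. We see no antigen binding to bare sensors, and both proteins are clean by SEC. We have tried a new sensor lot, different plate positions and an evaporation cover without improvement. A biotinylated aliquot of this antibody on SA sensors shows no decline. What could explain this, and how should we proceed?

Most likely, antigen binding weakens this antibody's grip on Protein A, so complex leaves the sensor faster than free antibody. Your buffer reference never sees antigen, so it stays flat and cannot correct the loss, while biotin capture prevents it. Higher concentrations convert more antibody to complex sooner, and shedding even a tenth of a 4 nm load can erase much of the smaller antigen signal.

Antibodies with identical constant regions can differ in this, and the mechanism is uncertain. A conformational change reaching the Fc is one possibility. Also check whether the antibody is VH3. Protein A binds many VH3 domains as well as Fc, and antigen could disrupt that extra contact. Less likely, the crowded layer rearranges on binding, lowering the signal without losing protein.

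I would proceed in this order:

1. Dip equally loaded sensors into 300 nM antigen, an unrelated protein and buffer for up to two hours. A raw trace falling faster than the reference only with antigen indicates induced release.
2. Include a long dissociation. A referenced signal below the pre-antigen baseline strongly supports antibody loss, although slowly dissociating antigen can mask it.
3. Compare loads of 0.5, 1 and 4 nm, each with a loaded buffer reference. Lighter loading should relieve crowding but may not stop release.
4. If the mechanism matters, test whether Fc-free Fab binds ProA and whether antigen reduces that binding.

For kinetics, use your working SA format or couple the antibody covalently to amine-reactive sensors. Anti-human Fc (AHC) sensors let you run the whole panel without labeling, but first check that this antibody's curves and constants match those on SA. Load to 0.5 to 1 nm and associate for 5 to 10 minutes, extending if low concentrations need it. Avoid fitting its ProA curves, even truncated or at 10 nM, because loss starts as soon as complex forms, lowering the plateau and probably inflating the observed rate.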